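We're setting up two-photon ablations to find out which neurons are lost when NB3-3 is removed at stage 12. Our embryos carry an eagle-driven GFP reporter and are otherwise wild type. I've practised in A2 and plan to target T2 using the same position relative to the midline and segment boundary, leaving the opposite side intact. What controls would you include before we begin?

Validate the thoracic target before anything else. Your A2 coordinates will probably land on a different neuroblast in T2, proposed to be NB3-4. It brings the Eagle-positive count to five per thoracic hemisegment, compared with four abdominally if you include the NB6-4 glioblast. Thoracic NB3-3 is the next cell laterally, and GFP alone cannot establish which is which.

Begin by fixing unablated stage 12 siblings and staining for GFP, Msh, Engrailed and Deadpan. Disregard the two Engrailed-positive reporter cells at the back. Three GFP-positive neuroblasts should remain in T2: NB3-3 lacks Msh, while NB3-4 medial to it and NB2-4 anterolateral to it both express Msh. Record how often your reporter reveals the full set, because the evidence is limited and that frequency is unknown.

Use this arrangement to guide the laser, skipping embryos in which the neighbours cannot be resolved. Then fix a subset immediately after ablation. A correct hit removes the Msh-negative cell and spares both Msh-positive neighbours, with the intact side as your reference. Do this check within stage 12, since thoracic NB7-3 and NB6-4 die naturally around stages 13 to 15.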